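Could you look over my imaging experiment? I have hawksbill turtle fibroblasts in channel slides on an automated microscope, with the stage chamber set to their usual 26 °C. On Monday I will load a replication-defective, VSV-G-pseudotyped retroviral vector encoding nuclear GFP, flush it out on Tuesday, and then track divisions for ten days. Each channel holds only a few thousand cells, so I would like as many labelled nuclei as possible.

Move the slides to a humidified 37 °C, 5% CO₂ incubator for Monday night. Leaving them on the cool stage would cost you labelled nuclei, because this mammalian vector works inefficiently at 26 °C. After about 16 hours, flush with fresh medium and return them to 26 °C for all tracking. Sea turtle fibroblasts can recover from overnight warming, but the evidence is narrow. Try spare slides at 26, 30 and 37 °C first, with vector-free controls, and keep whichever setting gives the most green cells that divide.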